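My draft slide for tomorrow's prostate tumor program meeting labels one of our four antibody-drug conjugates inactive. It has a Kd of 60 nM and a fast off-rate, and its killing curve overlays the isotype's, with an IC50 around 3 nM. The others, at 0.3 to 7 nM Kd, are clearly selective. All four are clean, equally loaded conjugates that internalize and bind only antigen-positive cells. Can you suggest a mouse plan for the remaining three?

Calling that conjugate inactive could eliminate your best candidate. Background killing arrives when its occupancy is only about 3/(3 + 60), or 5%. In tumors, looser binding may improve distribution and slow clearance, although the evidence is narrow enough that you must test it.

Binding and internalization qualify all four. Compare them with the isotype conjugate at equimolar doses, descending about threefold, since high doses conceal differences. Track tumors for six to seven weeks to catch rebound, and circulating antibody for at least three. Pick the tolerable candidate whose control lasts at low doses.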